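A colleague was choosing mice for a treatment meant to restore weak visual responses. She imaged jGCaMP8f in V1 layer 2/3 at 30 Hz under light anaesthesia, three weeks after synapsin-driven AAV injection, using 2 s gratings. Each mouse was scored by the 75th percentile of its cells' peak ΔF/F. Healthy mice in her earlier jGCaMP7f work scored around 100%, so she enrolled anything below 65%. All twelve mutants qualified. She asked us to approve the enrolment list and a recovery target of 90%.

Rebuild both the enrolment cutoff and the recovery target around a healthy score of roughly 40%. Under these conditions, jGCaMP8f gives only about 0.4 times the peak ΔF/F of jGCaMP7f. Her cutoff would enrol normal mice, and even a complete cure would miss her target.

Single-spike sensitivity is no guide here. It is higher for jGCaMP8f, 8m and 8s than for jGCaMP7f, yet their grating peaks scale by about 0.4, 0.85 and 1.9. Frames 33 ms apart miss brief peaks, and faster decay and a more linear response probably reduce build-up during spike trains.

She should proceed as follows.

1. Process old and new data alike. Subtract 0.7 times the neuropil signal, then calculate (F − F0)/F0, with F0 averaged over the 0.7 s before the stimulus. Take each cell's peak during its preferred grating. Keep cell inclusion and trial count consistent, noting that the ratios assume five trials.
2. Multiply the old benchmark, recalculated if necessary, by 0.4 to obtain a provisional centre.
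3. Identify responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase, dropping any inherited ΔF/F floor. If she measures decay, the trial-averaged peak must also exceed baseline by four standard deviations.
4. Image healthy jGCaMP8f littermates and set the cutoff and target from their per-animal scores. The ratio rests on limited evidence and says nothing about variation between mice. Responsive fractions need their own norm from these controls too.
5. Record a narrower field at about 120 Hz, keep every fourth frame and compare amplitudes. Treat blank periods identically, since noise inflates maxima. This shows the sampling loss, although faster scanning may not close the whole gap.

Only then should she decide which mutants need treatment. If the treatment experiment uses awake mice, another stimulus or another frame rate, the ratio must be remeasured.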